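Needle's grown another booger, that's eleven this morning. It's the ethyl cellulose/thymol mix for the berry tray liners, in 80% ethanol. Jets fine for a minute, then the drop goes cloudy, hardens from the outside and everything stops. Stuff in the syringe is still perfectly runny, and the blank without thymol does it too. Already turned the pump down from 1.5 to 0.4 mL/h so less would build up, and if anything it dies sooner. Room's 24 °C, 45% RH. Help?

Turn the pump up, a long way. Your drop is skinning over as ethanol evaporates and leaves a water-rich surface where ethyl cellulose precipitates, hence the cloudiness. Slower feeding gives it longer to set.

Try your blank at 100 to 150 mL/h in a fume hood, spinning downward at about 15 kV over 20 cm. Clogging can worsen around 10 mL/h, but keep going: the cone should retreat into the needle and jet steadily, probably because the feed outruns the drying. This suits 20% low-viscosity ethyl cellulose and may not carry over to your mix, so check that fibers land dry, then repeat with thymol. Expect weaker mats of porous fibers several micrometers wide, and recheck thymol release.

If that fails or you need finer or solid fibers, return to 1.5 to 2 mL/h and change the solvent. Make a few mL of blank at the same concentration in 90 to 95% ethanol and time it against the current mix. If the clouding stops but a clear skin forms, that's plain drying, so replace about 20 to 30% of the solvent with glacial acetic acid to slow evaporation. You'll need to air those liners until the vinegar smell goes, then check the thymol content, since some will leave too.

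Either way, start with a clean needle (22 G for fast feeds, 18 to 20 G for slow), shield it from direct drafts and wipe it with ethanol only with the voltage off and discharged. Your room conditions are fine.

If it still grows boogers, run a gentle stream of ethanol-saturated nitrogen around the tip, using a coaxial needle or a sleeve of tubing with the extraction on. That may even let you keep your original recipe.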